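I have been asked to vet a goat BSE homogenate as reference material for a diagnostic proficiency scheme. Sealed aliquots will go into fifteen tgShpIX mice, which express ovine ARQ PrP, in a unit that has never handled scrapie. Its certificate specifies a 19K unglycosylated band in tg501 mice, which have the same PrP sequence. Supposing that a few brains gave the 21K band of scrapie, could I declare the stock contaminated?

Most people would worry about scrapie picked up in our unit, but there has never been any there.

What bothers me is that a single trait would establish identity outside the setting where it was checked. A trait can look exclusive simply because its other bearers were never examined. In fetal mouse gonads undergoing sex reversal, the usual staining rule for ovarian granulosa cells also takes in a separate supporting-like population, inflating the count.

Here the rule is that 21K means scrapie, and the unexpected bearer would be BSE itself. I could see contamination where there is none and discard a sound stock.

The analogy only tells me to look, but it is known that reference goat BSE gives a 21K minority in tgShpIX, very roughly one in six on limited evidence. Uniform results in tg501 don't carry over, despite the shared sequence. A few such brains would therefore establish nothing about contamination.

I will report every brain separately, and compare aliquots in ARQ, ovine VRQ and bovine PrP mice alongside references. Efficiency, the fraction positive weighted for short survival, should be lowest in VRQ mice. I will certify that as BSE-like identity only, since this comparison is untested on mixtures.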